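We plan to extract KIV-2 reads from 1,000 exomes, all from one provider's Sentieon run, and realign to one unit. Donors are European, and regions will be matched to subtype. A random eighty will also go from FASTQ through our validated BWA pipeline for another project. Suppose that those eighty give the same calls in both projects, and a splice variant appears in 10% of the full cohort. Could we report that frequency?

Best answer: The subtype marker's limited ancestry range is a common concern, but it was established in Europeans like your donors. Your design also lets an outside procedure pick the data that your analysis sees, and later steps can't reverse the pick. For KIV-2, another genome alignment can trade reads with neighbouring kringles, leaving missed and spurious calls even after realignment.

For that to distort your frequency, the provider's route must yield different calls from the validated one. Your eighty test precisely this, and represent the same run. Matching calls in a subset processed both ways are the accepted condition for skipping a full remap. So keep the provider's alignments, extract and call as planned, and report the 10% with its ordinary confidence interval.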